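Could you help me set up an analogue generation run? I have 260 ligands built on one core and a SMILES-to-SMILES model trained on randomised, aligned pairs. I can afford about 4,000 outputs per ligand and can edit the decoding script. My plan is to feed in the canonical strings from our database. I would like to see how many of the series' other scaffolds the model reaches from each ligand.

Rewrite your inputs so that the shared core comes first. Models like yours seem to preserve a string's opening and vary the remainder, and your database strings will often open with a substituent.

Generate shuffled, non-canonical SMILES for each ligand and keep one whose earliest atoms cover the core. Spend all 4,000 samples on it. Also preload the decoder with those core tokens, leaving the variable positions open.

You might recover several times as many scaffolds. That expectation rests on little evidence, so first try a few ligands both ways.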